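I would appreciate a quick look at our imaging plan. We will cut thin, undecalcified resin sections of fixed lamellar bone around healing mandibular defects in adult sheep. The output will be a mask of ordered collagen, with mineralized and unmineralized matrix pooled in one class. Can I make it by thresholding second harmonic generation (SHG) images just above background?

Yes. SHG becomes misleading in this tissue when brightness is read as maturity or its border as the mineralization front, because deep osteoid gives signal outside the mineral and can outshine bone. Those questions call for a mineral map of the same section.

Your mask pools both kinds of matrix, so signal from deep osteoid belongs in it just as bone's does. Keep acquisition settings constant, measure background in an empty area, and set the threshold low enough to retain dim lamellae. Go ahead with SHG alone.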